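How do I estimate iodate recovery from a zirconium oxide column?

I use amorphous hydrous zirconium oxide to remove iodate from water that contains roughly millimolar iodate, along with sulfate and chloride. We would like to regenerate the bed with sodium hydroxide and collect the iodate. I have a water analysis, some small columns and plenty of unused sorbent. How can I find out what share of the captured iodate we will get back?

Most people would saturate a column with strong, pure iodate and strip it, but that tends to understate recovery from water like yours. Such loading leaves an alkali-resistant residue that largely disappears with more dilute, sulfate-bearing feed. You cannot carry it over as either a percentage or an amount per gram. Sulfate may compete for the irreversible sites, although its effect has not been separated from that of dilution.

Load fresh sorbent with your actual water, at its usual pH, until the outlet settles at the inlet concentration. For each fraction, multiply inlet minus outlet iodate concentration by volume. Add these products, including negative ones, to get the amount bound. Rinse briefly, elute with 0.1 M NaOH until release is negligible, and divide released by bound iodate. Check any deficit by analyzing the solid for iodine.

Before reloading, rinse and pass 0.1 M HCl until outlet and inlet pH agree. Run several cycles and report the first separately, as it may recover less. Expect lower capacity than with pure iodate, but nearly complete recovery.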